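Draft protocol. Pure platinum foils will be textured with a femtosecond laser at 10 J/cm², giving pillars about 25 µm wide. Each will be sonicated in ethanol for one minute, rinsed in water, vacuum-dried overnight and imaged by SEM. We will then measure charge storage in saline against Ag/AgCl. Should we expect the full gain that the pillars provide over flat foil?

Comments. Residual ethanol could distort the voltammograms, but rinsing and overnight drying take care of that. My concern is that delicate structures must survive a forceful preparation before anyone sees them. Such handling removes whatever is weakly held, and the remainder passes for the original. Extending a female moth's abdomen for examination can likewise expel bristles from its pouches, so that full pouches appear nearly empty.

Here the bath may break the pillars' projections, making the gain read low. On platinum-iridium textured at this fluence, one minute can remove pieces as large as 5–10 µm, lowering charge storage and capacitance while the surface looks intact. A CO₂-snow jet stabilizes that alloy about as well and preserves more performance, though it takes pieces up to 2–4 µm. For pure platinum this is only a suspicion, so check:

1. Image marked sites before cleaning, at 1,000×, 5,000× and 20,000×.
2. Sonicate three foils, spray three with snow and leave three uncleaned.
3. Revisit the sites and measure missing features.
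4. Run 45 voltammetry cycles, image again, and choose the highest charge storage among stable surfaces.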